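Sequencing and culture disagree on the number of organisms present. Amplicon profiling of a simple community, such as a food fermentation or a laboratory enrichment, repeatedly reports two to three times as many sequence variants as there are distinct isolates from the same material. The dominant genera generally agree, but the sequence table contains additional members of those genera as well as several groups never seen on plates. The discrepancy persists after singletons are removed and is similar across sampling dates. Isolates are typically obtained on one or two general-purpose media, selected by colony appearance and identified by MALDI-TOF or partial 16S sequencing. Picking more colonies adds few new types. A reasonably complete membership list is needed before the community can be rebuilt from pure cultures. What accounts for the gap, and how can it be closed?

The gap most likely has two sources: sequence variants overcount organisms within the shared genera, while your plates miss the other groups.

Many bacteria carry several differing 16S copies, so one isolate can yield multiple variants. Conversely, related species often look alike on plates, and MALDI-TOF or partial 16S may lump them. The quickest test is to run each purified isolate through the same amplicon workflow. Variants appearing together in one isolate, and tracking each other across community samples, can be counted as one member, though a drifting ratio may mean several strains carry them. Those left over are your targets. Separate organisms can also hold a steady ratio, so before merging any leftovers, classify them and check that both occur in one sequenced genome.

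Groups never seen on plates probably need different conditions, which explains why more picking adds little. Choose media from their taxonomy, such as anaerobic MRS for lactobacilli, glucose yeast extract agar with calcium carbonate for acetic acid bacteria, or R2A for slow heterotrophs. Match the source pH, salt and temperature, incubate for two to four weeks, and add about 10% filter-sterilised culture liquid for organisms that depend on neighbours. Suppress dominant members selectively, and screen colonies by targeted PCR. If plates still fail, try dilution to extinction in the sterilised original substrate.

Some remaining variants may not be living members. Sequence extraction blanks and uninoculated substrate to reveal reagent contaminants and ingredient DNA, and remove chloroplast and mitochondrial reads. A mock community will expose chimeras and recurrent errors, which survive singleton removal. True residents should persist through serial transfers and exceed the substrate background.

For a working list, aim to match every persistent variant above about 0.1% to an isolate or an explained artefact. If important ones remain, long-read metagenomics can identify their owners and suggest growth requirements. Check for fungi with ITS sequencing too, since 16S misses them.

Then rebuild the community and compare its composition and function with the original over several transfers. Keep several isolates per species, because identical 16S sequences can hide different physiology, and freeze the whole community in 15 to 20% glycerol so you can return for anything missing.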